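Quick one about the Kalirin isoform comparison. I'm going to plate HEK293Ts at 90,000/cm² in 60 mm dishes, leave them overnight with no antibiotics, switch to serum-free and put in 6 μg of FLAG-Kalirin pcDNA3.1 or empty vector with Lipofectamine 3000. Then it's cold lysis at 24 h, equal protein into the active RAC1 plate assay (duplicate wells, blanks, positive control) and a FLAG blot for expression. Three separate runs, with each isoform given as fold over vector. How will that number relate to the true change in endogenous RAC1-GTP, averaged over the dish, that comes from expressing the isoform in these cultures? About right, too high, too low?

Let's imagine that our fold change came out wrong despite clean blanks, a good positive control and strong FLAG bands, and walk backwards.

At the plate, we could have saturated the signal, compressing the strongest isoforms towards vector. A single positive control wouldn't establish linearity. But we would need readings near the assay's ceiling, and serum-starved cells at the recommended protein load should leave room for a few-fold rise. A twofold dilution of the brightest lysate would settle any doubt.

One step earlier, we reach lysis, which the purified positive control never experiences. RAC1 could hydrolyse its GTP there, or Kalirin could keep exchanging nucleotide. Equal fractional losses cancel in our ratio, so we would need substantially different changes between lysates. Cold and dilution slow both reactions, making that unlikely with prompt processing.

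Back in the dish, lipid or DNA could shift basal RAC1 activity. Our vector cells receive the same reagent, DNA mass and starvation, though, so that shift belongs to the baseline we want. It would take severe toxicity, or a baseline pushed down to blank level, to spoil the measurement, and neither is likely with this ordinary HEK293T transfection.

So we should expect the blank-subtracted fold over vector to be about right. Untransfected cells dilute the response, but they dilute the true dish average equally. If the isoforms express at different levels, our numbers still describe what each construct does to these cultures, though they won't rank activity per Kalirin molecule.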